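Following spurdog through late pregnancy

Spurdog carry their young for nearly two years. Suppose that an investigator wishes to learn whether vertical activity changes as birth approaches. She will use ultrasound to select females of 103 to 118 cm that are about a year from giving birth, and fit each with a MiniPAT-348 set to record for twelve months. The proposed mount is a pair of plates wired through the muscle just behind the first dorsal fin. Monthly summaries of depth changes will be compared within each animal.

The most valuable observations in this design come last, so the choice of attachment site governs its success. Behind the fin, the wires pass through muscle alone and can work out of it, releasing tag, harness and plates as one piece. Most tags so mounted should be expected to shed after some six to seven months, an approximate interval known from only one season. The investigator would be left with few records of the months before birth.

The plates should instead sit forward, below the fin, with the front wire crossing the cartilage at the origin of the first dorsal spine. This placement can retain a MiniPAT-348 for a full year on pregnant females longer than about a metre. The procedure has five stages.

1. **Learn the anatomy.** Locate the cartilage and the vertebral column in a carcass close in size to the study animals. Use it to choose a needle path, since no fixed insertion depth is available.

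2. **Prepare the mount.** Cut two plastic plates to 45 × 10 × 2 mm and back them with 3 mm silicone pads. Use 0.8 mm stainless steel wire to join them and 1 mm braided nylon for the harness.

3. **Place the front needle.** Pass it from one flank to the other through the cartilage, just where the spine starts, while avoiding the vertebral column. This stage deserves the most care, because a needle set too far back leaves both wires in muscle.

4. **Complete the attachment.** Pass the second needle through the muscle behind the first, at the distance set by the plate holes. Draw the wire through and secure one plate on each side.

5. **Adjust the harness.** Allow only enough loop for the tag to trail clear of the fin, as a safeguard against entanglement.

To follow these females through their final year of pregnancy, the investigator should keep the twelve-month program and use the forward mount on every animal.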